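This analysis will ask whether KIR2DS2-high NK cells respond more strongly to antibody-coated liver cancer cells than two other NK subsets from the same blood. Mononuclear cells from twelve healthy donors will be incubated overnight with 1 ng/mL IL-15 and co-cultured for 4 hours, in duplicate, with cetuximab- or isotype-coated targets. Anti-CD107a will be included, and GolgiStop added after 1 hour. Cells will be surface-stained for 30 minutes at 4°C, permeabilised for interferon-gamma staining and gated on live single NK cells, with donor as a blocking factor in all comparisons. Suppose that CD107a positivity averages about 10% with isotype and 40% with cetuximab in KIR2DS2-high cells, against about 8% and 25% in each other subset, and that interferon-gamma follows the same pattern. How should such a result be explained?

Cetuximab on the target surface engages CD16, triggering degranulation and interferon-gamma production. Isotype wells receive identical priming and handling, so any subset bias from those steps will appear there. That background differs by only 2 percentage points, against 15 with cetuximab. Subtracting it leaves a rise of 30 points in KIR2DS2-high cells and 17 in the others, so unequal background cannot account for the gap.

If the subset-by-antibody interaction holds across donors, we will conclude that IL-15-primed KIR2DS2-high cells respond more strongly to antibody-coated targets, with interferon-gamma corroborating CD107a. The likely explanation is more effective CD16-driven activation in this subset, which need not involve signalling by KIR2DS2 itself.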